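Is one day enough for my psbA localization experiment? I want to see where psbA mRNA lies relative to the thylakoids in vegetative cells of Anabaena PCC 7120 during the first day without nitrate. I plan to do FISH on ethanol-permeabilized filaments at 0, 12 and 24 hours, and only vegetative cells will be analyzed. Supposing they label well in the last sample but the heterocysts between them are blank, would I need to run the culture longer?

Stop at 24 hours as planned. Your measurements come entirely from vegetative cells, and if those label well, you have what you need.

Dark heterocysts matter when they are the subject of the experiment. In this strain, ethanol-permeabilized heterocysts give cox2 signal for roughly the first 20 hours of differentiation once the gene is induced, give none at 24, and label again at 48. Someone studying their transcripts should therefore keep sampling and check access with a ribosomal RNA probe before interpreting a blank. Heterocyst signal plays no part in your question, though, and a second day would only add vegetative cells from outside the period you care about.

Prepare all three samples identically, and include an unprobed portion so that pigment fluorescence is not mistaken for psbA signal. Exclude heterocysts by their thick envelopes and reduced chlorophyll fluorescence, drawing no conclusion about their expression. Then measure psbA positions against the thylakoid fluorescence in the vegetative cells, and finish with the 24-hour harvest.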